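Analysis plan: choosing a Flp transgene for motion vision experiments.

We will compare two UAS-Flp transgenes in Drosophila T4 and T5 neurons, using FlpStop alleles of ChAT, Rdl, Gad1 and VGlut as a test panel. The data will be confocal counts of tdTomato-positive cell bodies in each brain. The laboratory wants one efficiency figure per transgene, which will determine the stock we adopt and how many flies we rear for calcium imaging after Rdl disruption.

Before pooling any counts, we will decide which alleles can be expected to report in these neurons. T4 and T5 are cholinergic and express the GABA receptor Rdl, so we predict labelling of most cells with ChAT and Rdl. We predict little or none with Gad1 and VGlut. A UAS reporter can remain dark inside a gene that the cell keeps silent, even with GAL4 and Flp. Averaging two such alleles with two working ones would halve the apparent efficiency and inflate our rearing numbers.

**Measurement.** An independent UAS-GFP will mark the driver's cells. For every brain, we will divide double-positive cells by GFP-positive cells. Each combination of allele and Flp will be summarised separately as a lower bound on inversion.

**Controls.** From the start, Gad1 and VGlut will also be crossed to nSyb-GAL4 with UAS-Flp, as will any other allele that proves dark. We expect a distinct, partial pattern for each locus. In parallel, our own driver and each Flp will be tested with an allele known to label T4 and T5.

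**Interpretation.** A dark pairing with both controls positive will be reported as a valid zero and left out of the Flp comparison. Darkness with the broad driver will prompt a check of the stock and cross. Failure of the known allele will prompt a check of the driver, Flp and staining.

**Decision.** We will compare the transgenes within ChAT and within Rdl. Rearing will be based on Rdl alone, with cells to be sampled equal to labelled cells required divided by its labelled fraction. Dividing by the usual number of recordable cells per fly gives the number of flies.

**Uncertainty.** The evidence for dark loci comes from one other cell type, and the mechanism is unconfirmed. Any claim about inversion in dark cells will require orientation-specific PCR after sorting.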